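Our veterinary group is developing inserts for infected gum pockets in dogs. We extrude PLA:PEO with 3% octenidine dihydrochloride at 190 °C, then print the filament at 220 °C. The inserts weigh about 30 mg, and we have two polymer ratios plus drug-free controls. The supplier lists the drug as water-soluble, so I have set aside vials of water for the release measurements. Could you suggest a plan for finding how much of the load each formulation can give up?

Make 2 wt% Tween 20 your starting medium. The supplier describes unprocessed salt, whereas heating near 220 °C can leave octenidine poorly water-soluble without abolishing its activity. An insert could release next to nothing in water yet most of its load in surfactant. The evidence is narrow, so check with your own powder.

First, put some drug through both heating stages for your actual residence times. Mix 20 g Tween 20 with 980 g water, and measure the heated powder's solubility in this and in water at 37 °C.

Use 20 mL per insert, increasing it if 3 × drug load / heated-drug solubility is larger. Shake at 37 °C and 100 rpm, replacing 1 mL samples at intervals from one hour to seven days. Read at 280 nm against medium-matched standards and your drug-free controls. Add previously withdrawn drug to the amount in the vial, divide by assayed content, and extract the spent inserts to check recovery.

Run water and simulated saliva alongside, because Tween probably exaggerates delivery in the mouth.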